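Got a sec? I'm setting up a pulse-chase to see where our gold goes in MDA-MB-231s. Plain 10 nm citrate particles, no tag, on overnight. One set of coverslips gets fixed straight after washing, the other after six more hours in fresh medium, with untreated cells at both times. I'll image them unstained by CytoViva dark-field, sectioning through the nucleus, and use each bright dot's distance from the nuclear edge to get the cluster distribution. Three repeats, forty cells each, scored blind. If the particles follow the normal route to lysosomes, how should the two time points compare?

Dark-field picks up scattered light. A single 10 nm gold particle scatters very little, but endocytosis packs many into each vesicle, and those clusters are bright, so you'll mostly be mapping loaded endosomes and lysosomes. Could granules or lipid droplets pass for gold? They do scatter, but usually more faintly and whitely than gold clusters after overnight loading, and your untreated cells show exactly that background at both times. Set the threshold on them and keep the exposure fixed, and stray dots shouldn't distort the map.

Straight after washing, expect a mixture of recently internalised clusters towards the periphery and older ones already near the nucleus. During the chase, uptake stops while vesicles keep maturing and moving inward along microtubules. The six-hour set should therefore have fewer peripheral dots and a shorter median distance to the nuclear edge, probably with fewer, brighter clusters as vesicles fuse. The shift may be modest, since much of the gold will have arrived overnight, and the clusters should stay outside the nucleus.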